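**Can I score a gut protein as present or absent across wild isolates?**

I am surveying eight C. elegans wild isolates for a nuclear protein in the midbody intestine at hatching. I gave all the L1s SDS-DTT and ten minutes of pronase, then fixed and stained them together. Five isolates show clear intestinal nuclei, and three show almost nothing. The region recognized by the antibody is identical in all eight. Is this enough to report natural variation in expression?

**Best answer:** Images like yours arise in two stages: pronase opens the larva, and antibody then reaches its target. A failure to open can look just like missing protein. Strains with no recorded cuticle defect vary widely, with some ready in 7 minutes, some in 15–30, and an occasional one still resistant at 30. Ten minutes may have been too little for your three negatives, while a long digestion for all could disintegrate the others.

Repeat the survey as follows, paying most attention to step 4.

1. Collect similar packed pellets. About 5 µL is enough, and 40 µL is the limit.
2. Wash with water. Incubate for exactly 2 minutes in 200 µL freshly thawed SDS-DTT (20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, 3% sucrose). Add 800 µL egg buffer, spin for 1 minute at 16,000 × g, and wash five times with egg buffer.
3. Digest at room temperature in 100 µL of 15 mg/mL pronase E in egg buffer, drawing the suspension through a 25-gauge needle a few times per minute.
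4. **View 1–2 µL from every tube every few minutes, and end each digestion when its fragments and single cells begin to increase.** The cells look like dust at 100×. You want only partial dissociation.
5. Stop with 900 µL L-15 containing fetal bovine serum, and record the time. Spin for 3 minutes at 1,300 × g, wash twice in that medium, and fix.
6. Stain as before, including an antibody to a ubiquitous nuclear antigen. Score absence only in nuclei where that control worked.

Leave an isolate unscored if it is intact at 30 minutes and fails to stain. These timings reflect one laboratory's experience with germ cell staining, so pilot each isolate and check that its intestinal cells stay identifiable.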